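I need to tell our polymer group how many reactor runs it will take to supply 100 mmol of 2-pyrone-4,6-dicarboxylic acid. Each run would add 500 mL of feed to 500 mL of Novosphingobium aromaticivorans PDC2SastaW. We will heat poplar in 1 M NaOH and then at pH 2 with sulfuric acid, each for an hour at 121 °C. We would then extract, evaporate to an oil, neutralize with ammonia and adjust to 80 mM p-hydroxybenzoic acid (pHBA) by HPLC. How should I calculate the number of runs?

Complete conversion would give 40 mmol per run, but don't promise three runs yet. Oil-derived feed this strong can convert poorly. It can also carry about four ammonium ions per pHBA, enough to supply 160 mM to your filled reactor. The evidence is limited, and the poor conversion could come from ammonium or from co-extracted organics.

Get a measured conversion first.

1. Record the ammonia needed to neutralize the oil, and divide by the moles of pHBA from HPLC.
2. Sum ammonium from feed, medium and pH control, and divide by reactor volume. Take 100 mM as a rough warning, whatever the ratio.
3. Test full-strength feed and a few dilutions beside pure pHBA. Keep your preparation if it performs like the pure substrate, or dilute if that gives enough product.

If neither holds, try this workup, which brings the ratio near one with similar pHBA recovery.

1. Bring the treated liquor to pH 5.5 with 1 M NaOH and extract with ethyl acetate.
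2. Back-extract 1500–1700 mL of solvent with 200 mL of water 20 times, maintaining at least 500 mL of solvent.
3. Reduce the pooled 4000 mL of water to 220 mL.
4. Neutralize with ammonium hydroxide, then dilute into medium to give 44.3 mM pHBA and 50 mM glucose.
5. Feed in steps at pH 7, holding reactor pHBA below about 20 mM.

Allow time for the 20 extractions and nearly 4 L of evaporation, and expect some residual acetate. Conversion can be nearly complete, but that may mainly reflect the weaker feed, so don't budget on using this preparation at 80 mM.

Product per run equals feed volume times pHBA concentration times measured molar yield. At 44.3 mM, the ceiling is about 22 mmol, which means at least five runs. Divide 100 mmol by your own figure, reduced for purification losses, and round up before quoting a number.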